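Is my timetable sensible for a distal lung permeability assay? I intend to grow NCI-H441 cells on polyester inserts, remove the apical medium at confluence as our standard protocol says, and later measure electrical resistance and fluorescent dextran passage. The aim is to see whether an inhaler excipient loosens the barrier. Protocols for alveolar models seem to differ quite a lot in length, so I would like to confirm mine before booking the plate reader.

Yes, your normal schedule is right for this assay.

Some of the longer protocols serve a different purpose. With primary fetal human alveolar cells in supplemented medium, HTII-280+ type II cells keep accumulating after confluence, and more of them appear under submersion than in air. Anyone who needs that population should allow 7–14 submerged days, since an immediate lift is likely to leave fewer.

You are using NCI-H441, an established line, and measuring its barrier. Neither resistance nor dextran passage depends on building up a type II subpopulation first, so that reason for waiting does not apply to you.

Grow the cells in their usual medium, remove the apical liquid when the sheet closes, and continue feeding from underneath. Follow resistance, corrected for a cell-free insert and membrane area, until it meets your protocol's acceptance criterion. Then apply the excipient alongside vehicle controls and measure resistance and dextran passage at matched times. Go ahead and book the reader for the dates you had planned.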